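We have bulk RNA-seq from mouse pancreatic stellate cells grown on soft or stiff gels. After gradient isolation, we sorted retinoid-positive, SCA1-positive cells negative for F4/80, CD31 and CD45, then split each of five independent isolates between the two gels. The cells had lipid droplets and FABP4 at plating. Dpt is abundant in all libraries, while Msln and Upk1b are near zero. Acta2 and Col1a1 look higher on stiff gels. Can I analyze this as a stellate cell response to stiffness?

Yes, go ahead with a standard paired analysis. The time to doubt such a result is when cells come straight from a gradient and their identity rests on retinoid, droplets, FABP4 and a lack of EPCAM and CD45. Mesothelial cells can get through those checks in large numbers, and a change in their abundance can then resemble a treatment response. Your sort included SCA1, which selects the fibroblasts away from mesothelium. The near absence of Msln and Upk1b, alongside strong Dpt, confirms that this held through to harvest. You need no further purification.

Start from raw gene counts, filter out barely expressed genes, and inspect a principal component plot for outliers or swapped labels. In DESeq2, use the design ~ isolate + stiffness, so that each stiff culture is compared with its own soft counterpart. Report log2 fold changes with adjusted P values, using a false discovery rate chosen beforehand, such as 5%. If Acta2 and Col1a1 hold up and related contractile and matrix genes move with them, you can reasonably describe greater stellate cell activation on stiff gels.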